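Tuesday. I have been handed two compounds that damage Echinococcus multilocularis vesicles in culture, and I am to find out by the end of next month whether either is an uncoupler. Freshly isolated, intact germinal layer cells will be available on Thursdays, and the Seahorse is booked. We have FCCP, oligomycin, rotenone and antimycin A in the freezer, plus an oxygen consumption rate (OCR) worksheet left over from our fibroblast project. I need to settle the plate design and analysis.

The worksheet is my main worry. It subtracts whatever remains after rotenone plus antimycin A, but these cells reportedly show no response to that pair, even though FCCP stimulates and depolarizes their mitochondria. I would end up dividing by nearly zero. If I demanded that the inhibitors abolish a compound's effect, I could also discard a real uncoupler.

Only one laboratory has described this, and the cause is unknown, so I will start by comparing the inhibitors with vehicle and checking the same stocks on our fibroblasts. A clear drop to a plateau in the parasite cells would let me keep the correction. If only the fibroblasts respond, I will omit both injection and subtraction and call the mitochondrial share undetermined.

Each adhesive-coated well gets cells equivalent to about 100 µg of protein, in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. I will titrate FCCP from 0.05 to 1.6 µM, expecting a peak around 0.4–0.5 µM. My compounds need their own titrations, as they may peak several times higher.

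After baseline, I will inject oligomycin to 1.5 µM, then compound, FCCP or matched DMSO into separate wells. The readings on either side of that last injection give my result:

Relative increase = (OCR after − OCR before) / OCR before.

The denominator must sit well above cell-free background. I need both controls on every plate and at least three independent experiments, and I will list concentrations beside the responses.

For confirmation, I will treat cells for one hour, starting at 10 µM compound, alongside FCCP and DMSO. Then I will add 0.1 µM TMRE for 30 minutes, wash, image about 30 aggregates per condition, and divide each one's integrated fluorescence by its area. I will argue for uncoupling only if OCR rises and this membrane potential signal falls.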